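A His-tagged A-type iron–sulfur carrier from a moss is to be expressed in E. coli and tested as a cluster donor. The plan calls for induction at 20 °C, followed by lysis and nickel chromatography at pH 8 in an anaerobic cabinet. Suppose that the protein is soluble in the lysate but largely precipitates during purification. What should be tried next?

One condition in this plan was chosen because it is presumed harmless. Such conditions tend to stay fixed throughout troubleshooting, so any loss associated with them gets attributed to the sample.

The presumption here concerns the cabinet, and the risk is abandoning the moss protein as intractable. His-tagged mouse ISCA1 can precipitate anaerobically, yet keep a nearly complete, transferable [2Fe–2S] cluster in air. Its paralog ISCA2 has no such difficulty. Because the cause is unknown and laboratories report mixed outcomes, this justifies a test without predicting its result.

The next experiment is therefore to purify equal portions of one pellet in air and in the cabinet, changing nothing else. UV-visible spectra are examined first, since oxygen can convert or relocate a cluster that remains bound. Where the spectra differ, anaerobic purification remains the default, and other buffers are worth trying. Where they agree, recovery of soluble, cluster-loaded protein decides. Where only the aerobic portion survives, its cluster type needs independent support, such as Mössbauer spectra of induced and uninduced cells grown on ⁵⁷Fe. The donor assay is run in the cabinet in all three cases.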